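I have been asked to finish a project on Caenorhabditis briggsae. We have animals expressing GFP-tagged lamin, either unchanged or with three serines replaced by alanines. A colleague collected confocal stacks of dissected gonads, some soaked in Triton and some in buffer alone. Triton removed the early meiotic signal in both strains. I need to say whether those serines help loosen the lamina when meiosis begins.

I can't dismiss these serines yet. Remaining phosphorylation could permit extraction without moving lamin inward normally, so the buffer-only gonads become a main readout. In single equatorial planes, I'll calculate (rim − background)/(interior − background) from each nucleus's mean intensities. I'll divide the transition-zone average by the mitotic average, then compare strains with gonads as replicates. A mutant value nearer 1 than wild type would implicate the serines despite normal extraction. This approach rests on limited C. elegans evidence, so I'll first check that wild-type briggsae falls below 1.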